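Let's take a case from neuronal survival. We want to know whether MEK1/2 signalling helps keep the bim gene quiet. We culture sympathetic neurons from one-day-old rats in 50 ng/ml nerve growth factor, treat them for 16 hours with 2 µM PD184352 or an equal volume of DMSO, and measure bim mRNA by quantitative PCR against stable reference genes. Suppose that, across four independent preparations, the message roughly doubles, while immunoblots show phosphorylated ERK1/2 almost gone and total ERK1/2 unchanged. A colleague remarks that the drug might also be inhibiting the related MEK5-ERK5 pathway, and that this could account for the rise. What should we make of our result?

Let's start with what else the drug could touch. MEK5 is related to MEK1/2, and ERK5 carries NGF survival signals, so our colleague's suggestion is reasonable. Our ERK1/2 blot cannot answer it, but the compound and dose largely do. PD184352 suppresses ERK1/2 activation in cells at or below about 1 µM, whereas appreciable inhibition of the ERK5 pathway generally takes roughly 10 µM or more. To explain the doubling, a slight effect on ERK5 would have to outweigh nearly complete loss of ERK1/2 activation. That is unlikely at 2 µM.

Next we consider the duller ingredients. DMSO can stress neurons, but both groups receive the same volume, as well as the same substrate, medium changes and handling. Drug sticking to plastic or serum proteins would lower its free concentration, which favours selectivity, and the blot shows that enough reached the cells.

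Could we simply be seeing dying neurons induce bim? With 50 ng/ml NGF still present, PI3K-Akt signalling continues, and these neurons generally tolerate MEK inhibition well over 16 hours. Stable reference genes and unchanged total ERK also fit healthy cultures.

We should therefore take the result as good evidence that MEK1/2-ERK1/2 signalling helps keep bim mRNA low in NGF-maintained sympathetic neurons, with inhibition raising it about twofold. An ERK5 phosphorylation blot could document the selectivity, but our reading need not wait for it. Whether the rise comes from transcription or message stability remains a separate question.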